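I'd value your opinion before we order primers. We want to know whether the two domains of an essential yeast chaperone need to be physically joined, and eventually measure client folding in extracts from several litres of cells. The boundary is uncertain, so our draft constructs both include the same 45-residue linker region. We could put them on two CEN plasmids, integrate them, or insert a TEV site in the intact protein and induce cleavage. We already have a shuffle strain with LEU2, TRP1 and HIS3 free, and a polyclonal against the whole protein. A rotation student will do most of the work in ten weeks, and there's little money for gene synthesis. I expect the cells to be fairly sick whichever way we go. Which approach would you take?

I'd use two CEN plasmids, but change the shared linker before ordering. Those 45 residues give 135 bp of identical DNA, enough for recombination to rebuild the intact gene, and revertants would overrun a sick multi-litre culture. Keep the overlap in the protein, since both halves may need it for stability, but recode one copy with synonymous changes throughout, which two long oligos can do cheaply. Also try one or two non-overlapping splits, guided by AlphaFold and sequence conservation.

Put the halves on LEU2 and TRP1 vectors with comparable promoters and different terminators, giving each its own start and stop codons. Shuffle alongside full-length, empty-vector and single-half controls, allowing a week on 5-FOA at 25°C and 30°C. Check that your polyclonal sees both fragments, and tag any it misses. Blotting before the shuffle helps distinguish poor expression from failure to complement.

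Have the student use medium lacking leucine and tryptophan throughout, including the final large culture and the full-length control carrying both markers. Rich medium is tempting when both halves are essential, but with shared sequence, full-length protein can return in one unselected night. Selection probably helps by removing recombinants that lose a marker, so keep it even after recoding.

Budget three weeks for cloning, three for shuffling and validation, and four for a pilot extract. Freeze isolates immediately, start every large culture from those stocks, and check each harvest by PCR and blot for the intact gene and protein.

Integration is the better follow-up if copy number makes the extracts variable, though lower expression may make the cells sicker. I'd reserve TEV for halves that fail to complement, since it lets the protein fold before separation, but residual uncleaved chaperone will complicate the folding assay.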